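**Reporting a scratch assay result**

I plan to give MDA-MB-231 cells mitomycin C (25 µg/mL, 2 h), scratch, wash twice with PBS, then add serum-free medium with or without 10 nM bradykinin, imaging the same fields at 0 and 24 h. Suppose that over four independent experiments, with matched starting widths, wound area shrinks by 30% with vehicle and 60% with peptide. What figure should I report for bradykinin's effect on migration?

The mitomycin C step is what lets you read closure as movement. Bradykinin can stimulate division, and 24 hours is close to a doubling time for these cells in full medium, so it is reasonable to ask whether extra cells could be filling the gap.

For that to explain your result, many treated cells would have to escape arrest and divide enough to cover an additional 30% of the wound. Mitomycin C at 25 µg/mL for two hours is a strong treatment, and its DNA crosslinks persist after washing. A growth signal from a kinin receptor does not let cells replicate through that damage. Both groups are also without serum, which further limits division. Any residual proliferation will be far too small to account for this difference, so you can attribute it to migration.

**Report that 10 nM bradykinin increased wound closure twofold at 24 hours, from 30% to 60%.** That is an absolute increase of 30 percentage points, or 200% of the control value. Avoid calling it a "30% increase", since the relative increase is 100%. Because starting widths were matched, twice the percentage closure also means that the edges advanced about twice as far on average.

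Calculate closure for each field as 100 × (initial area − final area) / initial area. Average the fields and wells within each experiment, so that n is four, and compare vehicle with peptide using a paired analysis. Show all four pairs and give the mean difference with its 95% confidence interval.

With your standard deviations added, the sentence could read: "Bradykinin (10 nM) increased migration of mitomycin C-treated MDA-MB-231 cells twofold, measured as wound closure over 24 h in serum-free medium (60% versus 30% with vehicle; four independent experiments)."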